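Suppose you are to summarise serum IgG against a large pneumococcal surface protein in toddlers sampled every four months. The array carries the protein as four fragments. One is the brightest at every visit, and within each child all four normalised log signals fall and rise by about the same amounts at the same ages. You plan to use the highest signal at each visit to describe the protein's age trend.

Which detail matters most for the choice of score?

The four fragments move in parallel, so the brightest carries the same trend as the others. The fact that it always wins would tell you little by itself. A constant winner can also be a flat fragment covering changing ones, as with ZmpB in heavily colonised infants. That pattern calls for reporting regions separately, but here the top fragment moves with the rest.

Would averaging reveal anything more about age?

It would not. If every fragment changes by d between two visits, the maximum changes by d and the mean changes by 4d/4, which is also d. The mean curve lies lower but has the same shape. Averaging dilutes a change when some fragments fail to share it, and all four share this one.

What should you report?

Plot the highest signal against age, and mention that the individual fragment curves agree with it. One curve represents this protein's trend well, so use the maximum as planned.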